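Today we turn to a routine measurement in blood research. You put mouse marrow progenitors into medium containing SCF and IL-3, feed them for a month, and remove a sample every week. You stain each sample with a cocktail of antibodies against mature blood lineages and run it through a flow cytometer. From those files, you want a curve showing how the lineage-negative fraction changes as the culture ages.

Most people would gate on a fluorescence-minus-one control, or FMO, but that tube cannot reveal sticking by antibodies it does not contain. This matters because mast cells take over these cultures by three to four weeks, and they bind antibodies nonspecifically, apparently through their granules. They spread dimly above the FMO boundary, so your curve falls too far. If they made up 80% of cells and half crossed, you would lose 40 percentage points.

For every age and condition, therefore, prepare another tube containing the whole panel, with the lineage antibodies exchanged for controls of the same isotype, fluorochrome and concentration. Draw your boundary above its dim population. Before staining, incubate all tubes with heparin as well as Fc block, using the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow. Include FcεRIα so that you can count mast cells separately.

The evidence is qualitative and comes from one culture system, so compare the two controls yourself. Wherever they agree, the FMO is enough.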